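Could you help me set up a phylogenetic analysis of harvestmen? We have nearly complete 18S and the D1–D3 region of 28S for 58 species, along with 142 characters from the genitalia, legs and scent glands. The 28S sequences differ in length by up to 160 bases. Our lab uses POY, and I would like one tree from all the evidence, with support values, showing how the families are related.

Settle as much homology as you can from secondary structure before POY sees the morphology. If whole fragments go in unaligned, POY chooses alignment and tree together, so bases can slide to fit the anatomical tree. This can hide real molecular conflict even under equal costs.

1. Align both genes to structural templates, within families and then across them. Fold unclear stretches with Mfold or RNAalifold, and confirm stems by compensatory substitutions.

2. Load all confidently aligned regions as prealigned, retaining gaps as a fifth state and using equal costs. This is the decisive step, and it usually covers most sites.

3. Load each variable loop, expanding stem or slipped pairing as its own unaligned fragment. Join variable stem tips to their terminal loops, since bases can move between them.

4. Keep non-homologous helices apart by giving alternative structures, and insertions in different helices, separate fragments. Score each helix's presence or absence as one character, and exclude the bases of novel helices without counterparts.

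5. Add your 142 characters at weight one and search everything together.

6. If you compare costs, change them only in the ambiguous fragments. Weight morphology by molecular tree length under that scheme divided by molecular length under equal costs. Choose the scheme minimizing (combined length − sum of separate partition lengths) / combined length.

7. Report Bremer support. Resampling under direct optimization draws whole fragments and is not comparable with site resampling. Neither measure captures alignment uncertainty.

Evidence for this approach is limited and concerns stability rather than accuracy, so analyze fixed sites, all molecules and morphology separately. Repeat the combined search unconstrained and, if possible, with another morphological matrix. Be suspicious if strong molecular clades vanish as implied alignments change. Do not favor an unconstrained tree for being shorter, because freer alignment naturally lowers cost.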